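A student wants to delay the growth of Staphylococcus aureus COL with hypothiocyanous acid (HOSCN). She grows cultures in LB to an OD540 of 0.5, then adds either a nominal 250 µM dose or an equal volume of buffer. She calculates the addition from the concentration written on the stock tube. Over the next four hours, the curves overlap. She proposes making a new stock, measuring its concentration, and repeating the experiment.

1. When can the medium explain a missing delay?

It can in supplemented RPMI, where COL barely slows at 250 µM despite the low thiol content.

2. Does that explanation apply here?

No. She used LB, where this strain is more sensitive and that dose should stall growth for roughly two hours. She has no reason to change medium.

3. What should she do next?

She should proceed as proposed, since a weak stock is the natural suspect. She should generate fresh HOSCN, remove the enzyme, quantify it, and repeat at the same density.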